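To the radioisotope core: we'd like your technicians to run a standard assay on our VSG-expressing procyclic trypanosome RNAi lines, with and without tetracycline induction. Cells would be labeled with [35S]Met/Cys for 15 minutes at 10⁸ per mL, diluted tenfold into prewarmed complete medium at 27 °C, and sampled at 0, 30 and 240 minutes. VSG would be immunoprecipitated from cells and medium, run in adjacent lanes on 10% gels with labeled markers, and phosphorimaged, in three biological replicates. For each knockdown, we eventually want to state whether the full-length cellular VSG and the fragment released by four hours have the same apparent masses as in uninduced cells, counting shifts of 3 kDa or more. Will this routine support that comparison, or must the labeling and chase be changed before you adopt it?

We are comparing band positions, so we need each species to be visible, identifiable and adequately resolved. Let us start with the pulse. Fifteen minutes at 10⁸ cells per mL is a brief exposure to crowding and should label an expressed VSG well. Tenfold dilution into complete medium relieves that crowding and supplies unlabeled methionine and cysteine. Some residual incorporation would blur a half-time, but would not change the mass of a band.

Could three time points be too few? They would be for transport rates, but we are not asking for those. The 0 and 30 minute samples show newly made and maturing full-length VSG, and 240 minutes gives us the released fragment at exactly the time specified. If a knockdown delays glycan processing, comparing matched times lets us see the resulting mobility difference, although we would not know its cause from the gel alone. If it reduces release, the fragment becomes fainter without moving. A missing band would be reported as no detectable release, and nothing stated gives us reason to expect that.

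Next we consider resolution. Taking typical values of 50 to 60 kDa for VSG and somewhat less for its fragment, 3 kDa is a difference of about 5% or more, which a 10% gel can normally resolve. Glycosylation can broaden bands and distort absolute masses, but we want relative apparent masses, and we have adjacent lanes, labeled markers and three replicates to distinguish a shift from uneven running. Serum proteins could distort lanes loaded with whole medium, but immunoprecipitation removes most of them, and we compare each fragment with its uninduced counterpart prepared in the same way.

None of these concerns calls for a different pulse or chase. We can be confident that the routine supports the comparison, and the core can adopt it as written.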